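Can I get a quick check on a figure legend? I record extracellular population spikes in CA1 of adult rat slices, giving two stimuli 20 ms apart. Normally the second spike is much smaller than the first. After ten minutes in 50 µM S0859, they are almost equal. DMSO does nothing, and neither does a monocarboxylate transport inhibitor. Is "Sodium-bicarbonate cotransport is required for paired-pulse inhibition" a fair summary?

That goes further than your data allow. Suppression of the second spike depends heavily on GABA-A receptors, and 50 µM S0859 can wipe out their responses within minutes without inhibiting glutamatergic currents. Neither of your controls would catch that. The evidence is limited to culture, so find out whether it happens in your slices.

Patch pyramidal cells in tetrodotoxin, using a pipette solution with known chloride and strong pH buffering. Deliver focal isoguvacine (30 µM) at several holding potentials before S0859, after your ten-minute exposure and during washout. Fit I = g(V − E_GABA). An altered anion gradient mostly shifts the reversal potential, while inhibited receptors give a shallower slope.

If the slope falls more than it does in DMSO, find a gabazine concentration that reduces it equally and repeat your paired stimuli. A similar result means receptor inhibition could explain your figure.

To keep your legend, you need something like a transporter knockdown to reproduce the effect with GABA-A conductance preserved. Meanwhile, write: "S0859 reduced paired-pulse inhibition. Effects on GABA-A receptors and cotransport were not distinguished."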